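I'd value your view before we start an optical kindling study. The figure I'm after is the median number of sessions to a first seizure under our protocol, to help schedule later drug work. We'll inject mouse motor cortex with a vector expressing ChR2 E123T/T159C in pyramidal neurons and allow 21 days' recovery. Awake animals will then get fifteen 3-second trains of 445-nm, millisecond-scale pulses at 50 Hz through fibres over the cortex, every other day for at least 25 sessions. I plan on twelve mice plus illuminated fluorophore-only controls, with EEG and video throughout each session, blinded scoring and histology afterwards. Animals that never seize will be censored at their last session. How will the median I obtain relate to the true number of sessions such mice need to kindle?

At 50 Hz, pulses arrive every 20 ms, so it is worth asking whether the channel keeps up. E123T/T159C combines large photocurrents with a closing time constant of roughly 8 to 10 ms, so it largely shuts between pulses. Desensitisation and pyramidal cell adaptation will cause some missed spikes, but kindling needs repeated strong population activity, not one spike per pulse in every cell. Firing would have to collapse through most of each train to prevent it, which is unlikely with this variant. Any missed spikes are also part of the protocol you are measuring and will recur in the drug study.

Censoring would matter if you dropped non-seizing mice, which would shorten the median, or if fewer than half seized, which would leave it unreached. Keeping them in a Kaplan-Meier analysis solves the first problem, and 25 sessions with about 375 trains makes the second fairly unlikely.

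Your Kaplan-Meier median should therefore be a fair estimate of the true median under this protocol, with no important systematic shift. With twelve mice, expect uncertainty of roughly a few sessions either way. Schedule towards the upper confidence limit, at two days per session, and keep the vector dose, recovery period and light settings unchanged.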